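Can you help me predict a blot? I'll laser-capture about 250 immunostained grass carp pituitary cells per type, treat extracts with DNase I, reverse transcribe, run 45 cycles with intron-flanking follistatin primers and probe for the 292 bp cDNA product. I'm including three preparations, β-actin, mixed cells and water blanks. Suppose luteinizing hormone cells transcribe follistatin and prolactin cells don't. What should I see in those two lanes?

The first thing to check is whether enough template survives. As rough estimates, 250 cells hold 1 to 3 ng of RNA, and ten follistatin transcripts per cell would give 2,500 copies. If staining, extraction and reverse transcription leave 1 to 10%, you have 25 to 250 templates. Forty-five cycles at 80% efficiency offer about 300-billion-fold amplification, so the reaction should reach plateau, far above the probe's detection limit.

Genomic DNA starts at about 500 gene copies, and 99% digestion would leave around five. Those could amplify, but your primers flank an intron, so the product would be longer than 292 bp and distinguishable on the blot. A false band of the right size would require an intronless copy, which there is no reason to expect.

Stray RNA from neighbouring cells is the other concern at this sensitivity. However, prolactin cells in teleosts cluster in the rostral pars distalis, largely apart from the gonadotrophs, and you are selecting stained cells. Capturing one whole expressing cell by mistake would contribute only about 0.1 to 1 template on these estimates, so it might cause a sporadic band but is unlikely to do so in all three preparations.

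You should see a clear 292 bp band in the luteinizing hormone lane and none in the prolactin lane. Both should give β-actin, mixed cells should be follistatin-positive, and water should be blank. Read the result as presence or absence, because intensity at plateau says little about abundance.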